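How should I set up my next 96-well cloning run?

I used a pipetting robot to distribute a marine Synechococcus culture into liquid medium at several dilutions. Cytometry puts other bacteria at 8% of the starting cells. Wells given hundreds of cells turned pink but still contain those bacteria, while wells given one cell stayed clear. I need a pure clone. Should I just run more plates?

More plates will probably yield few clones, because dilution also removes the bacteria that lone Synechococcus cells often depend on. Pour plates retain that support, but contaminants can probably swim to the colonies. Supply living helpers behind a membrane instead.

Prepare 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate. At 35°C, add Alteromonas to 100,000 cells/mL and pour. Just before dispensing, cover the set gel with a 0.2 µm polyethersulfone filter. Have the robot place 10 µL drops at 125 cells/mL, averaging 1.25 cells each.

**Dry the drops completely**, for 30–60 minutes under laminar flow. Contaminants swim and multiply in wet spots, whereas dried spots still exchange chemicals with the helpers below.

Seal and incubate for four to six weeks. About 1.25 colonies per spot, with exp(−1.25) = 29% of spots empty, supports single-cell origin. Far fewer colonies leaves it uncertain. Pick plenty, and screen them in marine broth and with SYBR Green, since some will be contaminated. Not every strain responds.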